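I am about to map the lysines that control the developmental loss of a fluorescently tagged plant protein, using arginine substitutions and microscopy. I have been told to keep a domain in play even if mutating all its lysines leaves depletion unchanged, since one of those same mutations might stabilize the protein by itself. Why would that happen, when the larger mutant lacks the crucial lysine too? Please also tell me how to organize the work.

The reason is unknown, but the effect is real. In Arabidopsis female spore mother cells, histone H1.1-RFP with a large block of substitutions in its folded domain is depleted like wild type, and one of those substitutions alone makes it persist. For other proteins and cell types, assume that the same is possible.

There are three candidate explanations. The accumulated changes may destabilize the protein, the block may be expressed too weakly for persistence to be seen, or it may open another route of removal. You do not have to choose among them, because testing single sites works under all three. Nor does every extra mutation hide the effect. H1.1 still persists when a few tail substitutions are added to the stabilizing one, so a positive from a small set is useful.

I would organize the work as follows.

1. Keep every lysine from a negative block on your list, and rank them by ubiquitination evidence. Existing proteomics will do, even from another tissue.

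2. Change about six of the best candidates to arginine, which retains the charge but cannot accept ubiquitin.

3. Express this mutant alongside wild type in the same system. Score several independent lines blind at the stage when wild type is depleted, and sequence unexpected negatives.

4. Split a stabilizing set into two constructs, one changed at the suspected site alone and one at the remaining sites, and score them in the same way. Persistence identifies a lysine needed for normal removal, though it does not prove that ubiquitin attaches there.

5. If yours is a chromatin protein, compare the persistent mutant's localization and photobleaching recovery with wild type to test for tighter binding.

For any domain whose block comes out negative, image the block, wild type and the best single-site mutant together. Pursue that site if the single mutant persists, and otherwise move to the next sites or small combinations in your ranking.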